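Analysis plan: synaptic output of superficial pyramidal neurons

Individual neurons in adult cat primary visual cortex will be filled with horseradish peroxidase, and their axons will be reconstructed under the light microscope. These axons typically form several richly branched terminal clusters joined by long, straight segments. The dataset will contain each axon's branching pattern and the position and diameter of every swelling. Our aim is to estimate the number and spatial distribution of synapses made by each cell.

Every swelling will first be assigned to a cluster or a linking segment, using a recorded size threshold for inclusion. Synapses will be estimated within each compartment as S = N × p, where N is the swelling count. We will set p to 1 for clusters and 0.55 for all linking segments, whether or not they appear myelinated.

Separate factors are necessary because nearly half of linking swellings are nonsynaptic, containing mitochondria but no vesicles. A uniform one-to-one conversion would overstate output between clusters about 1.8-fold, although totals for cluster-dominated axons would change little. We will report both compartments and repeat the calculation with linking fractions of 0.4 and 0.7.

The default factors have a narrow evidential base, so the true uncertainty may be greater. Where tissue permits, we will preselect swellings of all counted sizes from both compartments in several cells and examine each completely by serial electron microscopy. Our own p will be the number showing vesicles and a postsynaptic density divided by all swellings examined. Cells will be compared before pooling.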